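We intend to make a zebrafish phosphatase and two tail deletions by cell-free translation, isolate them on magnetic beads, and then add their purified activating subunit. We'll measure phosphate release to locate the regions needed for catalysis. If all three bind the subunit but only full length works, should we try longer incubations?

Notice that each chain folds without its usual neighbour. Stripping away such support can make a weakened protein seem useless. A mutant of the gene activator EWS/FLI can look almost dead on an isolated DNA repeat yet work on the whole promoter, possibly aided by nearby factors. Your subunit could be that aid, and its late arrival could make the tail seem essential.

Truncated enzymes that bind but fail after mixing can work when co-expressed, probably because the partner chaperones them. Whether yours will needs testing, and full length cannot tell you. Translate each construct together with the subunit, isolate the complexes and remove aggregates. Then compare equal amounts of enzyme, with subunit saturating, against full length prepared identically.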